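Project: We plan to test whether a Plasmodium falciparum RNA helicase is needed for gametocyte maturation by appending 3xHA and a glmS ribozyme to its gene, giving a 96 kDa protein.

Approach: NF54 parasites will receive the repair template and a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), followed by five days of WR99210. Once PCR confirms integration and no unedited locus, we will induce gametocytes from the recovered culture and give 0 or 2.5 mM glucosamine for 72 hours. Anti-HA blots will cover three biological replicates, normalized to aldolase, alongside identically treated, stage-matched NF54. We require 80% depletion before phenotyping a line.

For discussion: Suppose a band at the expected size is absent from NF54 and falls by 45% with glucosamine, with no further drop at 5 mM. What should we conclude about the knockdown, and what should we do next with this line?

Our helicase may not be the only HA-tagged protein in this culture, because the Cas9 also carries 3xHA. Five days of WR99210 selects for parasites holding that plasmid, and withdrawing the drug does not guarantee that they lose it. Since we are inducing gametocytes from an uncloned population, some could still be making Cas9. The intact protein would run at around 160 kDa or above, but a breakdown product could run near 96 kDa. It would be absent from NF54, which never received the plasmid, and it would not respond to the ribozyme.

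That could produce the plateau we see. If half the starting signal came from Cas9, a 90% loss of helicase would appear as a 45% fall in the band, and more glucosamine would change very little.

Some other explanations fit poorly. Unedited parasites are excluded by our PCR, and their helicase would be invisible to anti-HA anyway. A native cross-reacting protein should appear in stage-matched NF54. Too little glucosamine is unlikely, since doubling it made no difference. A truly partial knockdown remains quite plausible, however, because some transcripts may escape cleavage, and protein made before treatment may survive for 72 hours in cells that are not dividing. The dose response cannot separate that from a fixed background.

We can therefore say that the HA signal falls by 45%, but we cannot yet say how far the helicase falls. A fragment of just that size is only a possibility, though it is credible enough that we should not discard or rebuild the line on this blot.

We should hold off phenotyping, clone the line by limiting dilution, and repeat the same depletion experiment in edited clones that are negative for Cas9 by PCR and anti-Cas9 blot. If depletion reaches 80%, we can proceed with those clones. If it stays near 45%, we should accept that the knockdown is inadequate under these conditions and move to another conditional system.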